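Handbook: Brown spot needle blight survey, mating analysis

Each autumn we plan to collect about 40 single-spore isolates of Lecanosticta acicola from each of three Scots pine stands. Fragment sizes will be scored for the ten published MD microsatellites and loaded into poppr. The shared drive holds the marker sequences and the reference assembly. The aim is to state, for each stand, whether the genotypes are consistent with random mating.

1. Search the marker sequences against the reference with blastn and compare boundaries. In the assembly of isolate AI6289, MD11 is nested in MD1 and MD6 partly overlaps MD10, so ten markers give at most eight independent loci. Those positions come from that assembly alone, so verify them.
2. Make an eight-marker table without MD11 and MD6. The r̄d test assumes unlinked loci, and using all ten is likely to tilt it toward clonality, by a margin not yet established. Pruning is our first remedy to try.
3. Assign multilocus genotypes anew and clone-correct within stands. Isolates that differed only at a discarded marker now count as one genotype.
4. Test r̄d in each stand with 999 permutations. Repeat steps 2 to 4 without MD1 and MD10 instead, since partners may carry different information.
5. Analyse all ten for comparison. Wherever the outcome differs, also delete two unrelated markers from the ten, because losing markers can itself weaken the test.
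6. Retest any remaining association within lineages, as mixing them can imitate clonality.
7. Record an unchanged outcome as robust to pruning. For a changed one, record the pruned outcome and whether weaker power could explain it.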